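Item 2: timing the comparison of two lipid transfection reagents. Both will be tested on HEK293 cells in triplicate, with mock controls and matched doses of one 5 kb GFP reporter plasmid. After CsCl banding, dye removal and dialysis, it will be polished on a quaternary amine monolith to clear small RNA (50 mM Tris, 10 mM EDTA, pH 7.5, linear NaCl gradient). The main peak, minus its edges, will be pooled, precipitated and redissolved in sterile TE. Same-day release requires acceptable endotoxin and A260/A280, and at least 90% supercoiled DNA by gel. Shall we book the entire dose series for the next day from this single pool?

The plasmid leaves the CsCl gradient carrying cesium, dye and some small RNA. Extraction and dialysis deal with the first two, so it reaches the monolith at low salt and binds tightly. While it sits there, 10 mM EDTA flows past, and that gives me pause, because EDTA is an anion that can accumulate on a quaternary amine surface and come off as a concentrated band. If that band followed the DNA into the wells, it could take up calcium and loosen HEK293 cells, especially at the top dose.

But as the salt rises, EDTA, with only about three charges, should let go early. Small RNA follows, and a plasmid with ten thousand phosphates holds on until considerably higher salt. The center of its peak should therefore contain roughly the buffer's own EDTA concentration. Most of that, along with the NaCl, leaves in the precipitation supernatant. The DNA ends up in ordinary TE, and after dilution into medium its EDTA is far outnumbered by calcium and magnesium.

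Could the molecule be damaged on the way? It might be nicked while dye is bound or during handling, but it would then run as open circle, which the 90% supercoiled requirement covers. Endotoxin can accompany DNA through anion exchange and might affect the two formulations differently, but that is also measured before release. A night in TE after those tests gives it little opportunity to deteriorate, since the pH is buffered and most nucleases lack the metal they need.

The next morning, the same solution is divided between the two lipids. Any small error in its concentration applies to both, so the doses remain matched, and the mocks show what the treatment does without plasmid. Using one pool means the triplicates say nothing about variation between preparations, but the comparison is between reagents, and holding the DNA constant helps. A failed release would be known the day before any transfection reagent was spent.

Yes, book the entire dose series for the next day from this pool, under the release criteria already set.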